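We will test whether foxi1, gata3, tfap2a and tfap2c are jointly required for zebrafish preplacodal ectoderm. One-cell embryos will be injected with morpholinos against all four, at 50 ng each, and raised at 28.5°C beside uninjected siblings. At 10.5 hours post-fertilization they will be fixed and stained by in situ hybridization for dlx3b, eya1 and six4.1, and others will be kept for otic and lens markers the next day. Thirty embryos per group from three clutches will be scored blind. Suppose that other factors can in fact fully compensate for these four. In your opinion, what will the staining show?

If other factors compensate fully, my first expectation is a normal horseshoe of dlx3b, eya1 and six4.1 around the anterior neural plate. But the stain only reports whether living cells have reached the right stage and position and made those transcripts. I need to ask what else could remove it.

The dose stands out. Morpholinos are usually injected at roughly 1 to 10 ng, and nonspecific effects become common towards the top of that range. Here it is 50 ng each, or 200 ng per embryo, about ten times even a heavy combined dose. At that load I expect widespread cell death, delayed or arrested epiboly, disordered axes and many dead embryos, whichever genes are targeted. Toxicity would need to be mild for the test to work, and that is very unlikely.

Timing compounds this. These markers form their preplacodal band around the end of gastrulation, so at 10.5 hours an embryo delayed by just a couple of hours could look negative. Next-day survivors would probably have small, necrotic heads with poor ears and lenses, apparently confirming the loss. Uninjected siblings would look normal, but they carry no morpholino burden, so they cannot separate poisoning from a genetic requirement.

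So I expect weak, patchy, displaced or absent staining in whatever embryos survive, followed by reduced otic and lens markers, even though compensation is complete. That would falsely suggest that the four genes are jointly required. I would titrate each morpholino to its lowest effective dose, aiming for a total of roughly 10 to 20 ng or less, and compare with an equal total of control morpholino. I would also match embryos by stage, check that neural and epidermal markers persist, and confirm any loss by rescue or with mutants. Suppressing p53 alone would not make 200 ng interpretable. At a tolerated dose, full compensation should give essentially normal staining.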